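Gel selection is meant to recover DNA that cuts itself, by picking out the shortened strands. With salt present, however, some uncut strands fold compactly and reach the same place, so they are harvested as well. Collecting by position gathers everything that moves alike, whatever its reason for doing so.

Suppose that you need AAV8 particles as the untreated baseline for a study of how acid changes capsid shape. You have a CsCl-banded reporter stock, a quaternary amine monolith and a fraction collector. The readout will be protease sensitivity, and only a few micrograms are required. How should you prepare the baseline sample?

Taking the full peak is like cutting out that band, because two conformations can end up in one tube. Some full capsids already have their VP1 N-terminus outside. They differ little in deamidation, seem to transduce less well, and accompany the others through CsCl. Left in, they could make normal capsids appear partly open before any acid is added.

Desalting cures the gel problem, but this separation needs a particular salt added. In AAV8, 10 mM MgCl₂ resolves the exposed particles as a late peak, which largely merges with the main peak when magnesium is omitted. Don't substitute the untested 2 mM.

1. Prepare A with 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. For B, include 1 M NaCl.
2. Dilute the stock in A lacking magnesium. Equilibrate and wash with complete A.
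3. Run a linear gradient to about 250 mM NaCl.
4. Keep the main full peak, exclude the late peak, and neutralize promptly.
5. Test intact particles with an antibody to the VP1-unique region. They should react much less than capsids heated at 60°C for 15 minutes.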